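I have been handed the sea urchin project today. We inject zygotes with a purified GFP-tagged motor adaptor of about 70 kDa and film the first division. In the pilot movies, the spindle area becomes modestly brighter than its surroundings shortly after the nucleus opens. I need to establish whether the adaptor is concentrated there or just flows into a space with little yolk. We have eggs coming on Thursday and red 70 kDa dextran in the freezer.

I need a reference that enters the region without collecting there. The dextran is tempting because its mass matches, but in C. elegans embryos dextran itself builds up in the spindle region after envelope breakdown. Other sizes build up at nearly the same time, while polyethylene glycol (PEG) does not build up. I should therefore settle the chemistry first.

The stakes are high for a modest signal. If both adaptor and tracer were enriched 1.5-fold, I would get a ratio of one and wrongly report nothing.

The evidence is thin even in worms, the mechanism is unknown, and urchins have an open mitosis. My plan has to include its own validation.

1. I will order nonreactive rhodamine-PEG. It is bulkier than folded protein of equal mass, so 20–40 kDa is my first guess. It must stay outside intact nuclei.
2. I will inject it alone and let it spread. Its spindle-to-cytoplasm ratio should begin low and level off near one. If it clearly overshoots, I will try another dye or polymer.
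3. I will compare that plateau with free GFP in separate zygotes. GFP enters intact nuclei, so it only checks the final level.
4. I will then film adaptor and PEG together, align the movies on tracer entry, and measure background-subtracted spindle means with the centrosomes masked.
5. For each channel, I will calculate N by dividing by the early, uniform whole-cell mean. If I lack suitable frames, I will use concurrent cytoplasm for both.
6. After PEG levels off, I will calculate E = N_adaptor/N_PEG and report it beside both N curves. This division is reasoned rather than established, so a large correction will send me back to the tracer.

An E above one would support enrichment beyond passive entry, though it would not prove specific binding. The freezer dextran can serve as a separate comparison for nonspecific accumulation.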